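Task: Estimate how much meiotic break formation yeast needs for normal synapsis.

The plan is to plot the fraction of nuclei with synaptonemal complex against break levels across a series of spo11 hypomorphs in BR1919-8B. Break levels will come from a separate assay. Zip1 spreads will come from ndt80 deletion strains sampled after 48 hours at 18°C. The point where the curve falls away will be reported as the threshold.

What to notice: The spreads will come from cells held in prophase for a prolonged period. This treatment brings some severe hypomorphs from rare, partial synaptonemal complex (SC) to some SC in nearly all prophase nuclei. Working experience is that other alleles barely move. Points can therefore rise unevenly, changing the curve's shape and making the threshold look too low. Wild type synapses fully regardless and cannot expose this.

What to do: Collect the synapsis data from isogenic NDT80 diploids. This describes normal meiosis, though it has not been benchmarked against arrest for ordering alleles.

1. Use 18°C for every strain and for the break assay, because many spo11 alleles are cold sensitive.
2. Harvest spreads at 30 hours, near peak SC.
3. Stain for Zip1 and for Red1, which gives an approximate stage match.
4. Classify at least 100 Red1-positive nuclei per strain as no SC (zero or one Zip1 line), partial SC (two or more) or full SC (lines throughout).

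Report any arrested samples separately, and estimate the threshold from the NDT80 points alone.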